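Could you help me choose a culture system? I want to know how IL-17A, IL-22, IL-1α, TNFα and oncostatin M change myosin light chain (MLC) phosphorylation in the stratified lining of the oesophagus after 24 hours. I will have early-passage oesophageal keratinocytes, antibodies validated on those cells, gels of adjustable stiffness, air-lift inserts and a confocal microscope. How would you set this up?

Phospho-antibody specificity is what most people would fret about, but yours are already validated. Think instead about whether the model will contain the structures that carry the signal in life. A culture can have exactly the right softness and still mislead if its cells bear their load through different attachments.

On a gel, every cell can pull on matrix. In the oesophageal lining, most cells are held by their neighbours, so a gel experiment might give you the wrong sign. In epidermal keratinocytes, your cytokines increase phospho-MLC in monolayers across 0.5–50 kPa but decrease it in stratified tissue, possibly because they weaken junctions and impair differentiation. Whether the oesophagus does likewise has to be tested.

Use the inserts to grow a stratified epithelium, and keep monolayers as a comparison. Locate phospho-Ser19 and phospho-Thr18/Ser19 MLC in untreated sections first. Then measure background-subtracted intensity by layer after treatment, dividing by each model's own control, and check IL-8 induction so that a decrease is interpretable. Record junction damage and nuclear YAP separately if you want them, because epidermis shows both even as its phospho-MLC drops.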